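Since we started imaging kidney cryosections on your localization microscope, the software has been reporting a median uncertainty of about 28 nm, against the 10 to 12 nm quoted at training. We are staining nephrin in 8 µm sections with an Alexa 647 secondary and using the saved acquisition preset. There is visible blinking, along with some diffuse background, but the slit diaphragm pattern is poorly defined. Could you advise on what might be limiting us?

The likeliest limit is background from out-of-focus dye and autofluorescence in the 8 µm section, especially if the preset was designed for cultured cells. Compare photons per localization and background per pixel with the training data, then work through these:

1. If photons are similar but background is higher, adjust to inclined (HILO) illumination, image within a micron or two of the coverslip, and cut 2 to 4 µm sections. If an unstained section is also bright, quench with fresh 0.1% sodium borohydride before staining. If only the secondary-only control is bright, improve blocking and washing.
2. If photons are low, make fresh oxygen-scavenging buffer with 50 to 100 mM MEA at pH 8, soak the section for 10 minutes, and seal it. Aim for several kW/cm² at 640 nm with 20 to 30 ms exposures. Sections must sit on the #1.5 coverslip itself, since depth adds aberration.
3. If blinks overlap, as is common with dense nephrin, leave the 405 off initially and wait for isolated spots before recording.

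If haze or overlap persists, try a dilution series of the secondary with the primary held constant, since some dye is always emitting and heavy labeling adds to both. Dilution doesn't help in every tissue, so check that the uncertainty falls and the nephrin lines stay continuous.

Also confirm that the analysis uses the correct camera gain and pixel size, as these affect the reported uncertainty. Around 15 to 20 nm is a reasonable goal in tissue. Choose capillary loops cut tangentially, where the meandering pattern is seen face on. If background remains stubborn, SIM or STED can resolve that pattern well.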